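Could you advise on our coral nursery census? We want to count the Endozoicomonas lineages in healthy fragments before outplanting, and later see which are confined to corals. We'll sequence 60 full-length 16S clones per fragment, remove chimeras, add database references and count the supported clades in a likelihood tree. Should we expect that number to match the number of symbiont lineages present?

I'd expect it to risk running high. You are counting organisms through a gene that each carries several times, and when those copies differ, one organism can be counted more than once. A fragment with a single symbiont could appear to hold several, and you might favour it for diversity it doesn't have.

Endozoicomonas can have divergent 16S paralogs, with roughly a third of sequences outside the dominant type. Use individual copies from complete genomes to find positions that distinguish the types, then classify your clones and your references. Count within one type at a time, and don't add the totals together, since the same cells may contribute to each. Even then, methods can disagree on some two-thirds of splits. Run parsimony and Bayesian trees too, and count a clade, or call it coral-specific, only if it appears in all three.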